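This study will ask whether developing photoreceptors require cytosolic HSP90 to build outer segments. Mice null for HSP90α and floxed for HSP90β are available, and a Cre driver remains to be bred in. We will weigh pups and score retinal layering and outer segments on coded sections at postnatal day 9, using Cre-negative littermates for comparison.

The obvious approach is to take any Crx-Cre and attribute every defect to photoreceptors. However, two lines share that name. In this genotype, the 12-kb line causes whorls and stunted growth, and its additional recombination in pigment epithelium prevents simple attribution. The 219-kb BAC line, with no detectable recombination there, spares growth and early layering while leaving most photoreceptors without outer segments. The primary analysis will therefore use verified BAC-Crx-Cre animals, with photoreceptor loss of HSP90β confirmed by staining sections adjacent to those scored.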